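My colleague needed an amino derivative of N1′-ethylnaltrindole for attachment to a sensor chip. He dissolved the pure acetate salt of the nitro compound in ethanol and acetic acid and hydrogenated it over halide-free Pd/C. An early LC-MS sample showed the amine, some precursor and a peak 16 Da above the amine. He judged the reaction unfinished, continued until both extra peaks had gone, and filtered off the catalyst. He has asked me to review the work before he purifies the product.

His interpretation is sound. Nitro groups are reduced by way of a hydroxylamine, which is 16 Da heavier than the final amine. A peak at that mass that accompanies the precursor and disappears with further hydrogenation is behaving as that intermediate should. Giving the reaction more time was the correct response.

I read the reagent list because phenolic morphinans carry a possible extra risk when they are hydrogenated in HCl buffer. The acid can supply chlorine and give a monochlorinated amine at +34 Da. His salt was an acetate, his acid was acetic acid, and his solvent and catalyst contained no chlorine. That side reaction has no source to draw on here, so it calls for no further work.

He should go ahead with his normal purification. As with any such reduction, he should inspect the final trace for a separate over-reduced product at +2 Da and confirm the isolated amine by proton NMR. Once residual acetic acid has been removed, the material can go on to the chip.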